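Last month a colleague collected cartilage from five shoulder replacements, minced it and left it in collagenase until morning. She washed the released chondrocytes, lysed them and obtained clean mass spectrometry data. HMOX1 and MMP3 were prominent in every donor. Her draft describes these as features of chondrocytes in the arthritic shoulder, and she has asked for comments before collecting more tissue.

Fix the next specimens before digesting them, using 0.1% paraformaldehyde for 2 hours at 4°C. Then wash in PBS and proceed with pronase and collagenase. The cells will still come free, and about 7,000 proteins should remain quantifiable. Chondrocytes that stay alive overnight in enzymes make extra MMP3 and can raise HMOX1 around a hundredfold, so the draft may be describing the isolation. Hurrying the digest and inhibiting translation would leave degradation running, at the expense of short-lived proteins. The claim should wait for tissue that was fixed first.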